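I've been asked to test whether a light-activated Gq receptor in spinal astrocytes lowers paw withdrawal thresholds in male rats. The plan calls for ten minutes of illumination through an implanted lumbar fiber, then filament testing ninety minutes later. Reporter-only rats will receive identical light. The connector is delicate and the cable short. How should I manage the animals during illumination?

Heating comes to mind first, but the illuminated controls will account for it.

Holding an animal quiet would protect the equipment, but would also simplify its circumstances at the decisive moment. Effects that need an additional cue can disappear that way. Mildly auxin-deficient seedlings look almost normal on level plates under unchanging light, yet have obvious root defects when grown upright through a dark-to-light shift, though the reason is unknown.

My level plate would be a rat asleep under isoflurane. With little sensation arriving, I might see nothing and declare the optical tool ineffective.

When these astrocytes are activated through a Gq-DREADD, early touch and movement appear to govern the sign of the effect. Nociceptive synapses strengthen with that input and weaken without it, so anesthetized dosing can erase hypersensitivity tested after waking. I can only suspect the same for light.

I'll get a longer cable and a rotary joint, habituate the rats to the tether, and illuminate while they walk freely, recording activity for at least fifteen minutes from onset. If anesthesia proves necessary for some, I'll run an awake group alongside, with reporter-only controls in both conditions. A larger threshold drop in the awake group would support the suspicion.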